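Force-melted DNA can exaggerate protein-induced shortening of single strands

In optical tweezers, overstretched duplex is a convenient stand-in for single-stranded DNA (ssDNA), and it is natural to read protein-induced shortening as bending or wrapping of the taut strand. But at 80 pN, in 50 mM NaCl at room temperature, APOBEC3G (A3G) shortens force-melted duplex about ten times more than it shortens a true single strand. Most of the signal requires the complementary strand, which remains attached after melting. It does not require oligomerization: the oligomerization-deficient F126A/W127A mutant gives about the same final shortening as wild type.

A likely but unproven explanation is that A3G couples the slack strand to the taut one, so that they share the tension and each stretches less, although the second strand might instead enable real compaction. The shortening roughly matches the prediction for load sharing, x(F) − x(F/2), where x is the extension at force F from the extensible freely jointed chain:

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

With contour length L = 0.565 nm/nt, persistence length p = 0.72 nm, stretch modulus S = 800 pN and kT = 4.11 pN·nm, load sharing alone would give about 0.05 nm/nt at 80 pN.

Measure conformational change on a true single strand, made by removing the complement at 50 pN with the exonuclease activity of T7 DNA polymerase. Keep the same measurement force and buffer, and use near-saturating protein, such as 50 nM A3G. For A3G at 80 pN, this removes a roughly tenfold overestimate.

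A3G does shorten true ssDNA, about four times more at 10 pN than at 80 pN. Melted duplex cannot show this, because it must be held above about 60 pN. On the single strand, equilibrating at high force and fitting a rapid release curve gives contour and persistence lengths, but misses the stronger low-force compaction, which the model cannot fit. Below about 10 pN, allow for secondary structure, as A3G binding can lengthen the tether there.

Melted duplex remains useful for A3G binding and monomer dissociation rates at 80 pN, which are similar on both substrates. The full time course does not carry over: at that force, wild-type A3G shows two exponential phases on melted duplex and only one on true ssDNA.

The excess shortening isn't established for other proteins, other forces, higher salt or Mg2+, including conditions that give base-paired S-DNA, but don't assume that it is absent. Start with a true single strand in those systems too, and use only single-strand amplitudes to infer how much a protein bends, wraps or compacts ssDNA.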